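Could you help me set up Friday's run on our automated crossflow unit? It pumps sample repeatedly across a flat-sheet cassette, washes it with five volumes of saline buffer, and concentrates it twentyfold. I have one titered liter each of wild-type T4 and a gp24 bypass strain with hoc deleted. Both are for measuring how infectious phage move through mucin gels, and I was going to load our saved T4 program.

Keep the bulk of the mutant out of the unit. T4 without gp24 and Hoc can lose infectivity during pumped filtration, although losing Hoc ordinarily does little to stability. The limited evidence comes from hollow fibers, but your cassette also imposes pressure and repeated pumping, so take the same precaution and test it directly.

1. Prepare Friday's mutant stock on a gravity Sepharose 4B column in your saline buffer, pooling void peaks from as many loads as needed. If it is too dilute for the gels, try gentle centrifugal concentration on an aliquot first, since that is also unproven.
2. Run small batches of both strains through the cassette, matching the full program's pressure, flow and pump passes. Hold unpumped samples in the same buffer meanwhile.
3. Plate replicates of the starting material, washed sample, concentrate, permeate and rinse that day. Multiply each titer by its volume and divide by the starting total. Full recovery at twentyfold concentration means a twentyfold higher titer.
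4. Adopt the program for the mutant only if repeated pilots supply enough infectious phage, and retiter before loading the gels.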